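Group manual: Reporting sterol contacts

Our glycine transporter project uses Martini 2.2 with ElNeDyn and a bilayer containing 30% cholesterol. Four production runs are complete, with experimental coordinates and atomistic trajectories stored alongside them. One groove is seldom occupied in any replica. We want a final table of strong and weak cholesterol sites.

Labeling that groove weak now could mistake an obstructed site for a poor one. The network ties only the backbone, so an inward-facing side chain can turn into the lipid in every replica without disturbing backbone RMSD.

1. Plot x, the distance from outermost bead to a core backbone bead, for bulky residues around every groove. Compare it with the mapped experimental coordinates to expose lasting flips.
2. Call a flip artificial only if structures and atomistic runs consistently point inward. Real mobility should remain.
3. Separate native from flipped frames. If their occupancies differ, or native frames are scarce, an artificial flip requires a rerun.
4. Restrain the offending residue with V = ½k(x − x₀)², using the reference x₀ and k ≈ RT/σ², where σ is the atomistic standard deviation. Tune to orientation alone, or you will be choosing your answer.
5. Restart inward and keep the restraint throughout production, since the flip can otherwise recur.
6. Verify x and check that distant sites barely shift, as this recipe is unbenchmarked. Tabulate both occupancies, because flips can add contacts as well as remove them.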